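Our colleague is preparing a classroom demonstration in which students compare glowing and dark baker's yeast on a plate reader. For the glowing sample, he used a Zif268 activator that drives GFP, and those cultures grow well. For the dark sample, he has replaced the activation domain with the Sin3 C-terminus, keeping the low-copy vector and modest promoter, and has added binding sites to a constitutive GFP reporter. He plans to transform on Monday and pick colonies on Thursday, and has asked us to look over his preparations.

Rebuild the dark sample with TetR–Tup1 and a reporter containing four tet operators. Zif268 joined to the Sin3 fragment can leave nothing to pick for over a week, and neither modest expression nor a thriving activator strain guards against this. The probable cause is silencing of essential genes at chance matches to Zif268's nine-base site. On TetR, both repression domains allow normal colonies, and Tup1 gives much darker cells. This advice rests on limited growth observations, so plate the new construct beside an empty vector well before the class.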